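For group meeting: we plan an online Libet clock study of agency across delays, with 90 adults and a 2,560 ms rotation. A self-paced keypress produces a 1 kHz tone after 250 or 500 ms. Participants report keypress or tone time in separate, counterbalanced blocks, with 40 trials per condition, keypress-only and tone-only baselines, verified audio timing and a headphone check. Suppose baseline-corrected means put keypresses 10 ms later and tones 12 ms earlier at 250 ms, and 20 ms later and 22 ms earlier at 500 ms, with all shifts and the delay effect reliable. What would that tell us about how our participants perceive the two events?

We would be tempted to call this temporal binding, with keypress and tone perceived as closer together, so let's see what else could produce those means. Audio lag is an obvious worry online, but we have verified timing, and a constant lag subtracts out of tone judgments against their baseline. A steady tendency to read the hand ahead or behind cancels similarly. The shifts are only about one and a half to three degrees on the clock, but averaging 3,600 trials per condition can resolve that despite coarse individual reports.

What the averages cannot tell us is whether most trials moved a little or a few moved a lot. Our keypress shifts are 10 out of 250 and 20 out of 500, both exactly 4% of the delay, and the tone shifts nearly mirror them. If people reported the wrong event on about 4% of trials, each mistake would contribute the whole delay, giving almost exactly these results with no perceptual change. Separate blocks make such slips less likely, but it takes only one or two per 40 trials from unsupervised participants. Counterbalancing would not cancel them, and the baselines offer no second event to confuse.

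Real perceptual attraction with a fixed weighting could also scale with delay, so the arithmetic does not prove confusion. Fortunately, the two accounts predict different distributions. Attraction should move the main peak of responses. Confusion should leave that peak at baseline and add a small cluster at the other event, about 35 degrees away at the short delay and 70 at the long one, where roughly 140 stray reports per condition should stand out from ordinary scatter.

We can be quite sure, then, that these means alone would not establish altered perception, however reliable they are. We will keep the design, fit the untrimmed trial errors with a mixture allowing wrong-event reports, and claim binding only if the main peak still shifts.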